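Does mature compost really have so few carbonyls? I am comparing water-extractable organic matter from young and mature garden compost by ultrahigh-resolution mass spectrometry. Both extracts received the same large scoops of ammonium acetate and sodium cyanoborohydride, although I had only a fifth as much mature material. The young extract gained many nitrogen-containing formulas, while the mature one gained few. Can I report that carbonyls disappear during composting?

You cannot tell yet, because your smaller sample received roughly five times the relative dose. With natural organic matter, conversion to amines can rise and then fall as reagent increases. A fivefold overshoot can cost around half the nitrogen signal, which could pass for a loss of carbonyls. This behavior is known from riverine material and remains unexplained, so test it in compost.

Measure each extract's oxygen fraction, multiply by its mass in milligrams, and divide by 16 to get millimoles. Treat equal 2 mg portions at ammonium/hydride ratios to oxygen of 2/0.4, 10/2 and 50/10 for 48 hours, and include replicate reagent-free vials. Those controls matter because compost already contains nitrogen. Acidify in a fume hood, as hydrogen cyanide may form.

For each extract, select the level at which extracted nitrogen and nitrogen-containing intensity are both greatest. Only then compare the products appearing 1.0316 Da higher per carbonyl. Should labeling remain weak, lengthen both reactions equally, expecting to recover less carbon. Your counts will be approximate minimums covering aldehydes as well as ketones.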